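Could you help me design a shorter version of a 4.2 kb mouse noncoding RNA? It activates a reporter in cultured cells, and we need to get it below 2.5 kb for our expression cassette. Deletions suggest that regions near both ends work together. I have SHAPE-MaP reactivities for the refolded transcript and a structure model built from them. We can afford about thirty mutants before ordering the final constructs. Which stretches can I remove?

The usual approach is to keep the model's long-range helices and trim the reactive regions. But SHAPE describes the dominant refolded conformation. A strand that pairs briefly, or only with protein help, can look dispensable, and sampling more structures may never reveal its partner. Settle the contacts before cutting.

1. Fold the whole RNA with and without SHAPE, allowing any pairing distance, and sample structures from both runs.
2. Sort long-range helices into shared, SHAPE-only and thermodynamics-only groups. Choose about three from each by pairing probability within the group. This allocation is a judgment call. Keep candidates even if their strands are reactive or sit in local hairpins.
3. For each, mutate either strand, then combine the mutations to restore pairing. With reporter activities as fractions of wild type, a double mutant clearly above both singles and their product supports the contact.
4. Design deletions that retain both strands of supported helices, sparing untested candidates where space permits.

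Both folds can miss contacts, including pseudoknots, so assay several shortened versions before committing to one.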